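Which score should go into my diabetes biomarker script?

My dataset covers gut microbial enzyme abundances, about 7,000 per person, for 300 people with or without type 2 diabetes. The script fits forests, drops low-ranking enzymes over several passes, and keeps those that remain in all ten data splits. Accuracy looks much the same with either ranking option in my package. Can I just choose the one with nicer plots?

Requiring all ten splits gives each split a veto, so equally accurate options can produce very different lists. Gini importance averaged over 20 forests per split, with differing seeds and validation holdouts, generally preserves more agreement than SHAP, which may preserve none. Keep enzymes above the sorted curve's knee, refit for up to five passes, and store each intersection. If your best-AUC pass retains hardly any, go back, because easy classification hides the loss of informative enzymes. Not everyone finds Gini steadier, so compare selection counts for both without changing your splits.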